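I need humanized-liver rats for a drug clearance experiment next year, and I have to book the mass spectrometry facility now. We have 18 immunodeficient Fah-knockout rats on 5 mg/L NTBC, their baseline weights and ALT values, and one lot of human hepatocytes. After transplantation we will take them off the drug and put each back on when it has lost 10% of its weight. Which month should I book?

First, replace the weight trigger with fixed dates. Weight tracks liver injury poorly in these rats, so most could die before your booking. Starting a week before transplantation, alternate 7 days at 0.2 mg/L NTBC with 4 days at 5 mg/L. Rescue sick animals early, but never prolong the low dose, since nine-day phases can kill about half. The evidence is thin, so check tolerance in untransplanted rats beforehand. With retrorsine pretreatment, book provisionally for month seven, expecting roughly 30% repopulation in good recipients, and confirm the date by serum human albumin.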